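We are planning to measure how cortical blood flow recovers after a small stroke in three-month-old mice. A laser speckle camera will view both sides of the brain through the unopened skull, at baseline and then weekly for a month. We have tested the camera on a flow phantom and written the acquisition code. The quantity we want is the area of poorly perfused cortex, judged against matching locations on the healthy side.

Most people would first coat the bone with cyanoacrylate or clear dental cement. Consider how that enters the measurement.

Moving blood blurs speckle, lowering K, the local standard deviation divided by mean intensity. Flow is estimated as 1/K². Bubbles and drying flaws look black in this map, so they can pass for poor perfusion or spoil the healthy reference. Self-curing coatings tend to make such flaws permanent. It follows that the coating should stay liquid until you have corrected it, as the UV-cured optical adhesive NOA61 does.

Glue the head plate around clean, dry bone and wait ten minutes. Place a little NOA61 centrally, lower a coverslip, and fill from the edges. **Remove every bubble under magnification before curing.** Shield the eyes and expose until solid, about two to five minutes at 310–330 nm, after testing a spare drop. Skip pretreatment, since EDTA offers no demonstrated visibility gain and urea with detergent usually clouds within weeks.

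Experience differs between laboratories, so track obscured area divided by window area for a month in a mouse without a stroke first.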